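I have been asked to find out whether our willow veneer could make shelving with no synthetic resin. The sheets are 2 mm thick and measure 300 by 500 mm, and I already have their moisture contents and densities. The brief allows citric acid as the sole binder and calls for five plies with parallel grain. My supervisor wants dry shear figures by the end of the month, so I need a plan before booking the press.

Most people would begin by wetting both sides of every joint to be safe. With citric acid alone, that can make poplar come apart badly, so I will have each coated face meet untreated wood. The acid reacts with hydroxyl groups in the wood, whose own polymers do the bonding, and I cannot assume that a second coat helps.

Each face is 0.15 m², so at 134 g/m² I need 20.1 g of 50% solution. That goes on the tops of the bottom four sheets only. I will mark those faces, dry everything for six hours at 60 °C, and stack with the marks up and the bare sheet last. At 180 °C, my pressure stages will be 1.5, 3.0, 1.5 and 0.5 MPa, held for 5, 10, 2.5 and 2.5 minutes respectively.

These are poplar settings, and the case against two coats is only qualitative. I will therefore also make replicate willow panels with half and full doses on both faces, dried and pressed identically, and judge them all against the 1 N/mm² dry shear minimum.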